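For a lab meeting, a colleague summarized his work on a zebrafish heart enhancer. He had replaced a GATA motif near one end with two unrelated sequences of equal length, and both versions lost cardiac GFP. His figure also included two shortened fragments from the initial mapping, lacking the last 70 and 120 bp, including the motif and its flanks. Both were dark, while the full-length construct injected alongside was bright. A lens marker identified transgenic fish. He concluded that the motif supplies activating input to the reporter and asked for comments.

His reading is sound. Substitutions overstate a site's necessity when they silence an enhancer that would work with the whole region removed. That can happen if a damaged local complex disables the remainder, or if the region holds both an activator and an opposing repressor. Here, the two shortened fragments already lack the motif and its surroundings, and neither works. Removal and substitution agree, so he can finish the analysis in the ordinary way.

1. Confirm from the plasmid sequences that both replacements destroy the whole motif, preserve spacing and carry no other changes. Using two unrelated replacements makes an accidentally created repressor site unlikely.
2. For every construct, report the embryos with cardiac GFP out of all embryos carrying the lens marker. This separates an inactive enhancer from failed transgenesis.
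3. Compare the constructs at the same stage and exposure, recording pattern and brightness in the heart and any other expressing tissue.
4. Show the substitutions and shortened fragments beside their full-length control. The fragments also lack neighboring sites, so it is the substitutions that tie the effect to this motif.
5. State that the results support activating input through the GATA motif in this reporter assay.

There is no reason to hold the figure for inverted segments or a search for adjacent repressors. Those constructs help explain why a deletion stays active when a substitution does not, and he has no such disagreement to explain.

The conclusion should keep its present scope. It does not identify which protein binds, and a claim about the native gene would require editing the endogenous enhancer. As a statement about the reporter, it can go forward as written.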